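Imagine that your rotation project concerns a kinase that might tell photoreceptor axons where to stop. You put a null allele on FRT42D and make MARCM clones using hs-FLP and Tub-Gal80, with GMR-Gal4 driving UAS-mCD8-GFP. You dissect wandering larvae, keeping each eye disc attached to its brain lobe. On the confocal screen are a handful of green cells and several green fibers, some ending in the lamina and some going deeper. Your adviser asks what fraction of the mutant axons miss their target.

One green bundle belongs in that picture even if you made no clones at all. It is Bolwig's nerve, which serves the larva's own eye, and it expresses GFP in these animals in spite of Tub-Gal80. If you assume that green means mutant, you will credit your kinase with one false deep projection per hemisphere. With only a handful of axons, that is enough to create a phenotype.

So begin by skipping the heat shock for some larvae of the complete genotype. GFP-negative siblings won't do, because they show only autofluorescence. You should see the bundle, with no retinal growth cones lit in the lamina or medulla. Please do look. The evidence here is narrow, the mechanism is untested, and another driver, Gal80 insertion or stage might behave differently.

Second, pick out the nerve whenever you open a stack, and strike it from your counts. Follow it from the direction of the mouth hooks, over the eye-antennal disc, where it has no cell bodies, and down the stalk to the larval optic neuropil. If it isn't there, ask whether you tore it, imaged too shallowly, or lost the driver or reporter.

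Third, make each remaining fiber lead you to a green cell body in the disc before you count it. That is why we keep clones sparse and capture the disc, stalk and lobe in full.

Fourth, let markers tell you the cell type. Nuclear Senseless identifies R8, and Ro-tau-lacZ identifies R2-R5. Be careful, though, because the nerve carries that lacZ label too. Two colors in a deep bundle do not prove mistargeting.

Fifth, put wild-type clones through the same scoring. Even there, a few R2-R5 axons near the nerve slip into the medulla.

Then test yourself. A disc with no green cells must score zero. And save your worries about missing Gal80 for the day the entire photoreceptor field lights up.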